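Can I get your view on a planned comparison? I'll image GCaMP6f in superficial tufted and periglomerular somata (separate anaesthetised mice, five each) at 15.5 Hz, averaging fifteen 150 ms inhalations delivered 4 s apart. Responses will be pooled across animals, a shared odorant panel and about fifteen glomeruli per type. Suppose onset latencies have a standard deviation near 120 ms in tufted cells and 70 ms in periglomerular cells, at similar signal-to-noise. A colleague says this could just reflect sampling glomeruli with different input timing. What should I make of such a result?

A cell's onset is its glomerulus's input time plus a delay added by the circuit, so pooled variance includes both. Your colleague's explanation requires the tufted sample to have drawn much more variable inputs than the periglomerular sample.

How much more? The variances are 14,400 and 4,900 ms², leaving an extra component with a standard deviation near 100 ms. That exceeds the entire periglomerular spread, input timing included. Even if all the variation came from input, two random sets of fifteen glomeruli would differ that much only about one time in twenty, and less often if cells contribute their own scatter. With a shared odorant panel and the same inhalation, there is no evident reason for a systematic bias either. Frame timing adds only about 20 ms of scatter to both groups.

I would read the result as superficial tufted cells having more varied onset latencies than periglomerular cells, with glomerular sampling an unlikely explanation. Report both standard deviations, with confidence intervals from resampling mice and the glomeruli within them.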